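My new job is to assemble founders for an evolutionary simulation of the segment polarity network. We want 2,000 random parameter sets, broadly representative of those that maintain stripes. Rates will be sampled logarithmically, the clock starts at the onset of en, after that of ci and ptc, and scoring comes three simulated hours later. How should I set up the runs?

The clock starts partway through a process, so some components come with a history. If I leave them at a default of zero, they will spend the opening minutes filling up, and a switch thrown during that interval can stay thrown long after the levels recover.

In this network the latecomer would be CN, which represses en. WG could get there first and establish en where it doesn't belong. I might collect only about a sixth as many founders per batch. Worse, they would have been selected for surviving a disturbance that embryos never experience, and drawing more sets wouldn't undo that selection.

The ci and ptc products therefore need to be in place from the outset. Their levels depend on the sampled parameters, so each candidate needs its own calculation. I'll isolate ci, CI, CN, ptc and PTC in one cell without EN or HH, set the five derivatives to zero, and solve with a root finder from several guesses. Simply integrating won't do, because this subnetwork can oscillate.

I'll assign the solution to all cells except the en cells, where those five stay at zero. In each four-cell repeat, one cell gets wg and WG at 1, its posterior neighbour gets en and EN at 1, and everything remaining, including hh, starts at zero.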